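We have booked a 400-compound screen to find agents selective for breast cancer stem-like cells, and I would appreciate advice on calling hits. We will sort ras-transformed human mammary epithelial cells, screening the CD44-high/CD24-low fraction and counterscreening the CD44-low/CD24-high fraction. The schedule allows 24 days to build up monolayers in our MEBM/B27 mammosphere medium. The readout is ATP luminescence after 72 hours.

A selective hit is meaningful only if two distinct populations reach the screen, and your schedule puts that at risk. Within a fortnight in mammosphere medium, expect the stem-like monolayer to contain newly formed epithelial CD44-low/CD24-high cells, which could mask selective killing. The counterscreen cells are unlikely to survive at all.

Build up both monolayers in serum-containing complete medium instead. To DMEM:F12 (1:1), add foetal calf serum to 10%, EGF to 10 ng/mL, insulin to 10 µg/mL and hydrocortisone to 0.5 µg/mL. This can hold both identities for approximately a month, so your 27 days leave little room for delay. Findings elsewhere are inconsistent, so first spend two weeks comparing each fraction's viability, markers and morphology in the two media.

For the screen, require sort purity above 99.5%. Profile CD44 and CD24 against the parental line each week and at dosing, and investigate any epithelial islands in the stem-like flasks.

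Then normalise luminescence to each fraction's own vehicle wells, rank compounds by the viability difference, and confirm candidates with dose-response curves from a fresh sort.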